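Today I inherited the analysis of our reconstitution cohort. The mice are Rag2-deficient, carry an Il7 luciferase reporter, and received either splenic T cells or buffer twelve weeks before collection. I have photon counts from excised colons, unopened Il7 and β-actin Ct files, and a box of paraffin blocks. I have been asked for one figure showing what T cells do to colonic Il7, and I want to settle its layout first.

I need separate panels for how many cells make Il7 and how much each makes. Transferred T cells consume IL-7, so twelve weeks should be enough to undo the epithelial hyperplasia it caused. That means clearly fewer photons. If I plotted only those, I might wrongly report that the gene was turned down.

The Ct files could well go the other way. Lost epithelium takes its β-actin with it, so normalization hides most of the shrinkage. With less IL-7 signaling through its receptor, repression of Il7 should also ease, nudging Il7/β-actin upward.

I will have the blocks cut and score producers per crypt, crypt height, Ki67 and infiltrates, since leukocyte RNA could mask the increase. My panels will show light, producer number, light fold change divided by producer fold change, and qPCR. The last two should agree in direction. Because laboratories have reported inconsistent outcomes, I will verify that before writing the legend.

I will describe feedback as an inference. Claiming increased transcription would require nascent RNA from sorted producers, and none of these panels measures available IL-7 protein.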